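How can a measurement fall when nothing has been used up?

Chemists remove fat from lipid extracts by shaking them with hexane and watery methanol. Some ceramide leaves in the discarded hexane while phospholipids stay, so a healthy phospholipid signal says nothing about ceramide recovery.

Cell biologists measure migration by counting cells beneath a porous membrane. In long assays, some cross and then drop off, so a treatment that loosens their grip can appear to slow them.

Both procedures discard a selected part of what they count.

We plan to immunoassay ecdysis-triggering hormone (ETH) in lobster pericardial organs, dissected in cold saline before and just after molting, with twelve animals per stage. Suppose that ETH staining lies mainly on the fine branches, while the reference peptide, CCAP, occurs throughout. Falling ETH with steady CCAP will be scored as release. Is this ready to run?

Not yet, because dissection also selects what gets measured.

| Elsewhere | Here |
|---|---|
| Ceramide in the hexane | ETH in torn branches |
| Reassuring phospholipids | Steady CCAP |
| Treatment loosens cells | Molting may weaken tissue |

We should suspect exaggerated release. In shore crabs, ETH is concentrated on easily lost bars of the organ, which is especially fragile around the molt. Incomplete dissection alone can mimic about 95% depletion with little change in CCAP. A recovery control must share the target's location.

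Unlike hexane, torn scraps are hard to save, so score each lobster organ for intact branches before extraction. Exclude on anatomy alone, and report exclusions by stage. Compare complete and deliberately trimmed organs within one stage to size the artifact, then compare stages using only intact organs.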